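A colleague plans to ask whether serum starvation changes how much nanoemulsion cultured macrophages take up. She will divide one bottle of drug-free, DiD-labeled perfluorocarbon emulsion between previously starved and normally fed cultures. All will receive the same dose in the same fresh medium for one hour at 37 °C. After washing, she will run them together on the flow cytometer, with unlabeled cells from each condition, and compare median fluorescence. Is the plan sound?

A cell's signal in this assay comes from the droplets it has collected, multiplied by their brightness, plus its own background. Comparing uptake therefore depends on both groups being offered equally bright droplets.

That would deserve a check if one group received a curcumin-loaded emulsion and the other a drug-free one. In one olive oil and perfluorocarbon formulation, DiD can be dimmer with curcumin despite their widely spaced peaks, although this is far from thoroughly confirmed. Such a design would call for matched preparations, read side by side beforehand.

Here, every culture is dosed from the same bottle, and it contains no drug. There is no second formulation whose brightness could differ. DiD emulsions also lose signal over days at 37 °C, but her groups share the same brief incubation and are measured together.

She has no reason to change dye or make extra batches. She should proceed as planned, subtract each condition's unlabeled background and compare the medians across independent cultures.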